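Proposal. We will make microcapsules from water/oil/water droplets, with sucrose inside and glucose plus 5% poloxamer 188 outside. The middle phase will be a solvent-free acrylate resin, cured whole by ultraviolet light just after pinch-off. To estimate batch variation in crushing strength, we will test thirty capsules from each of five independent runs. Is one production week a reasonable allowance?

Review. The schedule assumes that droplets survive their conversion in concentrated surfactant, which can damage a thinning film, possibly through gradients in tension. A very similar aqueous recipe, with 5% poloxamer and no glycerol, can destroy lipid vesicles made from octanol. Experience differs among labs, so vesicle makers should check dye retention in a small batch before setting dates.

That failure needs a solvent to withdraw and expose a bilayer. Here the entire middle phase hardens where it lies. No solvent leaves and no bilayer forms, so the vulnerable step never occurs.

I see no reason to add time for reformulation on this account. Keep the 5%, make one independent batch each day, and test the capsules as proposed, reporting variation between runs separately from variation within them.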